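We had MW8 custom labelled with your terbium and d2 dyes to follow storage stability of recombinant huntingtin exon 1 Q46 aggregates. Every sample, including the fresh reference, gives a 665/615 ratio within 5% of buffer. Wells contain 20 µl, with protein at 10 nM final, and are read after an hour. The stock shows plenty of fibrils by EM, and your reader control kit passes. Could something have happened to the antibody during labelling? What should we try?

Labelling damage is possible, but 10 nM is probably just too dilute. MW8/MW8 TR-FRET typically needs tens of nanomolar monomer equivalent to rise above buffer, probably because it requires closely spaced, accessible epitopes.

The limit varies, so titrate briefly sonicated fibrils twofold from a few micromolar to 20 nM in low-binding tubes, with 1 nM donor and 10 nM acceptor. Read at one hour and after overnight at 4 °C, checking that 615 nm counts far exceed antibody-free wells. Work high in the proportional range, probably around 500 nM, so losses stay measurable.

If it stays flat, check your construct, since a tag on the exon 1 C-terminus can block MW8. Dot blot your fibrils with both conjugates and unlabelled MW8, using an anti-mouse secondary. If only unlabelled MW8 binds, request relabelling with less dye. If none binds, suspect the epitope or the parent antibody. If all bind, try 4C9 with MW8.

If samples must stay dilute, use a washed electrochemiluminescence (MSD) assay, which reaches picomolar levels.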